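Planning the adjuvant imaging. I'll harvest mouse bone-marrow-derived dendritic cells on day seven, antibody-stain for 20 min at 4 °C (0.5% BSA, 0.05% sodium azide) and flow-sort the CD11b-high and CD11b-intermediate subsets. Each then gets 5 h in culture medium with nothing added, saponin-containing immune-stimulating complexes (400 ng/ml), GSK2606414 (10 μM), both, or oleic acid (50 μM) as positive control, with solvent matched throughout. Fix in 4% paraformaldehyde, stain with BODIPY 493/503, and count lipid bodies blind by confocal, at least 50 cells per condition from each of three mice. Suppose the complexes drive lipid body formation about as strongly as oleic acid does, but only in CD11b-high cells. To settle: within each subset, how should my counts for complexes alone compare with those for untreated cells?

Let's imagine we got the wrong answer even though untreated cells looked quiet and oleic acid worked. What could have slipped past both?

We might blame harvesting and sorting, since stress can induce lipid bodies. But untreated cells from each subset go through the same handling, so we would see that in their baseline. To hide an effect as large as oleic acid's, stress would have to push cells near their storage or counting limit, which would flatten our positive control too. A modest background is much likelier.

The real blind spot is uptake. The complexes need endocytosis, whereas oleic acid can enter without it, so lingering azide could conceivably blunt one response more than the other. However, azide inhibits respiration reversibly, and we use it for just 20 minutes in the cold. Sorting and resuspension dilute it enormously, and the cells then have five hours in warm medium. Uptake would have to stay suppressed for much of that time, which is unlikely.

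So in CD11b-high cells, we should count clearly more lipid bodies per cell with complexes than without, roughly matching oleic acid. In CD11b-intermediate cells, counts with complexes should stay near that subset's own untreated baseline.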